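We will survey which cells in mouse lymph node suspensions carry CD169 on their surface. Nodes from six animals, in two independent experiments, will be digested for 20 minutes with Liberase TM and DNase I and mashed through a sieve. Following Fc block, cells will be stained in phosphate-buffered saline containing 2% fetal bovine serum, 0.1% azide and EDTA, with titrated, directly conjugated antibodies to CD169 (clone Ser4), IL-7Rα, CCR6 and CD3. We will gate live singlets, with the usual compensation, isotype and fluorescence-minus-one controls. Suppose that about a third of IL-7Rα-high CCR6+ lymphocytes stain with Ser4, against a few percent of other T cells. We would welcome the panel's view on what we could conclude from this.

The aim is to identify which cells in a suspension carry surface CD169, and staining live, unpermeabilised cells measures that directly. Because CD169 is best known as a macrophage marker, a signal on lymphocytes raises the question of whether Ser4 is recognising something else.

For cross-reactivity to explain the result, an unrelated epitope would have to bind a titrated monoclonal antibody well, and be common on this small subset while scarce on other T cells in the same tube. Isotype controls cannot formally exclude that, but nothing here suggests it. Ser4 is a long-established antibody to mouse CD169, used on the species and tissue for which it is intended. There is also a ready source of authentic antigen, since these lymphocytes lie close to CD169-rich subcapsular sinus macrophages, whose membrane can adhere to them. An unknown cross-reacting epitope is too remote a possibility to alter the reading.

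The ordinary sources of false staining are well covered. Fc block and the isotype control address Fc-mediated binding, viability gating removes sticky dead cells, and singlet gating removes most whole-cell conjugates. Compensation and fluorescence-minus-one controls establish the positive boundary. A third against a few percent is a large difference, and six animals across two experiments are adequate to describe it, with the values shown for each animal.

The wording should stay with the stated aim of surface carriage, which includes both protein made by a cell and protein acquired before or during dissociation. The survey does not need to distinguish these to answer its question.

You can conclude that, in these lymph node suspensions, about a third of IL-7Rα-high CCR6+ lymphocytes carry CD169 on their surface, a marked enrichment over other T cells.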